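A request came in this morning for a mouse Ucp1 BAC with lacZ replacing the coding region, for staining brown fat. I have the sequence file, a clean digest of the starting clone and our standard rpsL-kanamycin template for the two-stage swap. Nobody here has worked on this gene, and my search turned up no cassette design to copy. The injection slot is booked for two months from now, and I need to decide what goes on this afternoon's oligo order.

My instinct is to draw the cassette running along with Ucp1, since it drives itself and will be discarded. But bacteria have to carry that intermediate first, and one direction may prove unrecoverable. Human transthyretin needs the cassette facing backward. That is thin evidence for any other gene, so I will let Ucp1 decide by making both.

The upstream arm is the 50 sense-strand bases before the start codon. The downstream arm is the reverse complement of the 50 after the stop codon. For the forward version, I will append the cassette's first 24 bases, at its promoter end, to the 3′ end of the upstream arm. The downstream arm gets the reverse complement of its last 24. For the backward version, those additions change places. That makes four oligos, plus screening primers.

Each version gets PCR across both junctions, a pulsed-field digest and retransformation into a fresh streptomycin-resistant strain. Whichever stays intact and streptomycin-sensitive on regrowth goes into the exchange, with lacZ following Ucp1's direction. I will retransform, digest and sequence that product before injection.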